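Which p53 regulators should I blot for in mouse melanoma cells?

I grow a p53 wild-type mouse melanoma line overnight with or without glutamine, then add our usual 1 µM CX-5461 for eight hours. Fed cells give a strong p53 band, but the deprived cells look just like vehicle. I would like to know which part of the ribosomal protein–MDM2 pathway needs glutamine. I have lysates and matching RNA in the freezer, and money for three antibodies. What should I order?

Thaw the RNA before ordering anything. You need to know whether the drug lowered pre-rRNA in the deprived cells. Without glutamine, 1 µM CX-5461 can leave it near vehicle levels, so the pathway may have had no stress to report. Cells in this state keep making uL5 and uL18, the ribosomal proteins that inhibit MDM2, and about 10 µM can bring back both the pre-rRNA fall and the p53 rise.

1. Run RT-qPCR on your stored RNA with primers for the mouse 5′ external transcribed spacer. Divide each treated value by the vehicle value from the same medium.

2. Grow fresh cells for about 16 hours with or without 4 mM glutamine. Give both sets vehicle, 1, 3 or 10 µM for 8 hours, and measure pre-rRNA and p53 together. This is the step that matters most.

3. Adopt the lowest dose that moves both readouts. Where neither moves, suspect the dose. Your antibodies become worth buying if pre-rRNA falls and p53 still stays flat. Include an MDM2 inhibitor, which should raise p53 even without glutamine.

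4. Confirm reduced transcription by nascent RNA labelling, since abundance also depends on how long the RNA lasts. To measure that, add 20 µM actinomycin D, sample over an hour and plot ln(abundance) against time. A slope of −k gives a half-life of ln(2)/k.

5. If p53 returns, find out why, because CX-5461 also acts on topoisomerase II. Blot for γH2AX, see whether uL5/uL18 knockdown removes the response, and try BMH-21 with its own titration.

The cause of the resistance is unknown. Evidence for rescue comes from cultured colorectal cancer cells, so let your own dose series decide whether 10 µM suits mouse melanoma. Do not assume it will carry over to tumours in mice.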